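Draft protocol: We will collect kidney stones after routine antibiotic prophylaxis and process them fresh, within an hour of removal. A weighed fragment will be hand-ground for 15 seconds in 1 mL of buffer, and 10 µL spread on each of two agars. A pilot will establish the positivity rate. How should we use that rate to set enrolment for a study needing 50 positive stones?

Comments: Death during storage would be the usual objection, but processing within an hour leaves little room for it.

The calculation does, however, assume that a quick treatment opens a compact material throughout. Sheltered regions tend to escape such treatments, and later steps inherit the shortfall. In bacterial protein purification, a wall-digesting enzyme applied to intact cells probably misses poorly exposed wall, and digestion works better after the cells are broken open.

Here the sheltered regions are coarse chips, which probably retain live organisms. Your threshold is about 100 CFU/mL, so small losses would erase weak positives. You would overestimate the enrolment needed and assemble a collection biased toward heavy colonization.

Because stones often grow so sparsely, homogenization helps determine the rate itself. Brief grinding may miss a quarter of positives, whereas one short beating appears to release more cells than it kills. That gain is too uncertain to use as a correction factor, so revise the pilot:

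1. Place each fragment in a reinforced tube with metal beads and 1 mL of buffer.
2. Beat once for 15 seconds at about 8,000 rpm.
3. Incubate plates for 48–72 hours at 37°C in 5% carbon dioxide, identifying even scant growth.
4. Divide 50 by the resulting positive fraction, add a margin for uncertainty, and keep the same processing throughout.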